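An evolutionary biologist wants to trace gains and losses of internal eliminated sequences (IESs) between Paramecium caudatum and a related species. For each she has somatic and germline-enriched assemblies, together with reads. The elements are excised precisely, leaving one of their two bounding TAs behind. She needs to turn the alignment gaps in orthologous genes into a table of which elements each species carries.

Start with excision. An IES of length a, counting one TA, shortens the DNA by a bases and leaves one TA. A single deletion therefore explains an isolated element.

Now place a second IES, of length b, beyond a retained spacer of s bases. The soma keeps a TA, the spacer and another TA, totalling s + 4 bases. If the spacer is too short to anchor an alignment, one gap appears, with net length N = a + b.

Cutting between the outermost TAs leaves only two bases, which is s + 2 too few. An exact-junction filter thus rejects the locus, and two existing elements are scored as absent.

Reversing this gives the remedy. At rejected gaps, and at locally reassembled sites found only through read-alignment ends, search the germline segment for the somatic block of s + 4 bases. Vary s from 1 to the spacing the aligner reliably resolves. Require two TA-bounded parts, each reaching that species' confident minimum length, with a + b = N and exact restoration.

This reasoning has not been benchmarked, so confirm splits with reads across all junctions before scoring them.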